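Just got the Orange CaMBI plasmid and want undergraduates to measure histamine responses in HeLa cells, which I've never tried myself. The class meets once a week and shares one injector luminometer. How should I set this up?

I'd transfect the cells yourself and have students run a histamine dose response, with groups taking turns on the luminometer. HeLa cells have endogenous H1 receptors, so you only need the one plasmid. Pilot it twice first, since responses vary between HeLa stocks.

1. Two days before class, seed about 10,000 cells per well in white 96-well tissue culture plates, one plate per group plus a spare.
2. The next day, transfect with about 100 ng DNA per well, leaving some wells untransfected. Check for diffuse orange fluorescence in a clear-bottomed sister well on the morning of class. Overexpressed Orange CaMBI 110 forms puncta, and those cells still fluoresce but give little luminescence and no histamine response. If many cells in your pilot look punctate at high magnification, try less DNA or a shorter expression time.
3. Have students prepare histamine at five times the final concentrations, covering 0.1 to 100 µM final, and replace the medium with 80 µL HEPES-buffered HBSS containing calcium.
4. Add furimazine at the supplier's live-cell dilution about five minutes before each group's turn, because the signal decays. Avoid lytic assay buffer.
5. Read one well at a time without an emission filter, integrating for 0.5 to 1 second. Record 15 seconds of baseline, inject 20 µL gently, and continue for 60 seconds.
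6. Include a buffer injection and a well pretreated with 1 to 10 µM mepyramine to show H1 specificity. In your pilot, use 2 µM ionomycin to confirm that the sensor works.
7. Have students divide each trace by its own baseline, which corrects for uneven transfection, and plot peak response against concentration.

The injector is your bottleneck, since changing concentration means repriming. Give each group one concentration, run from lowest to highest, and pool the class data. Six wells plus priming take about 15 minutes, so eight groups need two hours. Run buffer controls first or from a second injector, and prepare extra solution for the dead volume.

For a three-week module, teach dilutions and the instrument first, measure in the second week, and analyze in the third. If you'll repeat the course, a stable line saves the weekly transfections. Keep your pilot traces so that a failed plate still leaves students something to analyze.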